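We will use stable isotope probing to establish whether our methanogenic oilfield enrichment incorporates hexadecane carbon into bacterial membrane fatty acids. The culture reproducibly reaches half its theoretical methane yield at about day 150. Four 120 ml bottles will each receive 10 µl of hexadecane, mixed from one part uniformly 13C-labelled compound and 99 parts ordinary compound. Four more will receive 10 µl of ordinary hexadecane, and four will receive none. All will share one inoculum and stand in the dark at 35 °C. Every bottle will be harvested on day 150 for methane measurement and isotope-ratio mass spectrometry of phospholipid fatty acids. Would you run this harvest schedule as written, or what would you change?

The measured quantity is the carbon isotope ratio of individual phospholipid fatty acids, and the claim is that some of their carbon came from hexadecane. The first link is sensitivity. One part labelled compound in a hundred raises the substrate from about 1.1 to 2.1 atom per cent 13C, roughly 900 per mil above background. A fatty acid pool drawing only 5% of its carbon from that source would shift by about 45 per mil, far beyond analytical scatter. Dilution by inoculum lipids and bicarbonate is therefore tolerable.

The second link is turnover by the harvest date. Ten microlitres is about 34 µmol of hexadecane, which at 12.25 moles of methane per mole gives about 420 µmol. Half of that is roughly 5 ml of gas, readily measured against the substrate-free bottles and no pressure hazard. Anaerobic growth yields are low, but converting some 3 mg of carbon should provide enough new lipid. At half yield the culture is still active, and its reproducible timing removes the need for insurance harvests.

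The third link is whether enrichment could arise without incorporation. Residual hexadecane separates from phospholipids during routine fractionation and from their methyl esters on the gas chromatograph. Natural fractionation is covered by the ordinary hexadecane bottles. Methanogens make ether lipids, so they do not contribute to the ester-linked fatty acids.

Cross-feeding is the remaining consideration, since label may reach other bacteria through acetate or dead biomass over 150 days. That would matter for identifying the primary degrader, where earlier harvests could help. Carbon arriving indirectly is nevertheless hexadecane carbon in bacterial membranes, which is all that is being asked.

Run the schedule as written, harvesting all twelve bottles on day 150. The labelling level, replication and controls are very likely to give a clear answer on whether hexadecane carbon enters bacterial membrane fatty acids.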